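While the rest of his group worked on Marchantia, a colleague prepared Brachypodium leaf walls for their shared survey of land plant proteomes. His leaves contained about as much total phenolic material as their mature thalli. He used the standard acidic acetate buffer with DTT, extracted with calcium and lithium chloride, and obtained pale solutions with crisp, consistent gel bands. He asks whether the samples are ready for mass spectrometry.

Submit the samples and keep the buffer as it is. Extra protection is needed when tissue darkens in acid despite DTT, as mature Marchantia does. In that case, 10 mM of the reductant TCEP goes in with 20 mM DTT and polyvinylpolypyrrolidone before homogenization, because gel filtration cannot clear the oxidation products afterwards. His extracts stayed pale and resolved well, so that problem is absent. Matching phenolic totals do not imply matching behavior during extraction. He can desalt and digest as usual, with no reason to repeat the preparation.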